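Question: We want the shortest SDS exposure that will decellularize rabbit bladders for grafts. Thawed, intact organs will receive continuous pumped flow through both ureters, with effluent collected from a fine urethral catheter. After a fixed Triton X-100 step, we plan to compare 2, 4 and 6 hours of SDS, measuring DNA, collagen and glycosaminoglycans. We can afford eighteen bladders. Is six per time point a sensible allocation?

Best answer: All three groups share something that replication can't average away: liquid is pushed continuously into an expandable organ and has to leave through a thin tube. Where outflow meets resistance, the organ inflates and spent solution stays around. The stretching probably weakens the wall, while the stagnant contents probably return some debris to it.

Your catheter could be that resistance. Rat bladders drained by the urethra keep two to three times more DNA than those opened at the apex, and lose much of their collagen and glycosaminoglycan. For rabbits this is only a suspicion. If it holds, though, your time course would exaggerate both the SDS needed and the damage that comes with it, and you might decide that no exposure gives a usable graft.

Spend six bladders on drainage first. Cut the apex off three so that fluid runs straight out, leave three on the catheter, and give all the same flow and schedule. The rat rate of 3 ml/min isn't established for larger organs, so choose one at which the opened bladders neither swell nor pool. Compare DNA and matrix per dry weight, DAPI staining and wall thickness, using the removed apices as a rough native reference. If rabbits behave like rats, the opened organs should be cleaner and better preserved. In that case, run the remaining twelve at four per time point, all with the apex removed.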